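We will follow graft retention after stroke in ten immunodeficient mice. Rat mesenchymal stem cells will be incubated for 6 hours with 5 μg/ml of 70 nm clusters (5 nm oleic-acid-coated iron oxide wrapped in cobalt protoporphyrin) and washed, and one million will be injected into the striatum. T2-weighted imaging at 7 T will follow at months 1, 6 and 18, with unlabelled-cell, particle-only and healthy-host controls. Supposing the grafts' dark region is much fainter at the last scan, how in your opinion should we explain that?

T2-weighted imaging detects the magnetic disturbance around iron oxide, which dephases nearby water protons. The darkness depends on how much iron is present, its chemical form and how tightly it is packed, regardless of whether the cell holding it is alive. After uptake, the clusters sit in lysosomes, where acid and natural chelators gradually dissolve them. The released iron is exported or stored in ferritin, which gives much weaker contrast per iron atom.

Over a week this would matter little. However, breakdown typically takes weeks to months, and 5 nm cores have a large surface area for their mass. The oleic acid and porphyrin may slow the process, but they cannot be assumed to protect the cores for 18 months.

A much fainter region at the last scan should therefore be reported as loss of magnetic label, with graft retention undetermined. Substantial fading is expected even if every cell stays alive and in place. Cell death followed by clearance, or migration, could produce the same image. Nor would the remaining darkness prove survival, because macrophages can retain particles from dead cells.

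The controls do not separate these explanations. Unlabelled cells show the background from surgery and stroke, and healthy hosts have the same degradable label. Fading in the particle-only group would confirm that signal can disappear without graft loss, but those particles are handled by host cells and cannot supply a correction for the rate inside stem cells.

The study needs an independent measure of the cells. I would add animals for collection at months 1, 6 and 18, and use a rat-specific marker or rat-specific qPCR, with Prussian blue and a macrophage stain to locate the iron. Luciferase-expressing grafts would also allow survival to be followed in the same mice. Only a decline in those cell measures would justify concluding that the graft was lost.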